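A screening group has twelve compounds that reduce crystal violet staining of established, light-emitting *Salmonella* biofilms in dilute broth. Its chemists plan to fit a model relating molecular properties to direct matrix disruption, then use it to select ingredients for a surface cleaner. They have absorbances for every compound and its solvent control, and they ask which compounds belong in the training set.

Blank-corrected absorbance tracks attached biomass, so percent remaining is R = 100 × compound absorbance / matched vehicle absorbance.

As an illustration, write R = 100 − D − aC, where D is direct removal, C is cell-driven removal, and a is relative metabolic activity. One reading cannot separate D from C. Only when a approaches zero does 100 − R estimate D.

Preservative doses of sodium azide can leave a well above zero, letting cell-driven compounds contaminate the training set. Activity must therefore be measured, with light as an imperfect proxy. Titrate 0.5–10% (w/v), read every 15 minutes, and adopt the lowest dose that sustains background. Anticipate about 6% for 2 hours, although that figure is little tested. Such quantities can be fatal, so weigh under a hood and exclude acids.

Since inhibition reverses, pretreated films yield both equations. Maintained azide gives R ≈ 100 − D, while washout ideally gives R ≈ 100 − D − C. Measure both at 2 and 4 hours, confirming that azide wells stay dark and that azide alone preserves biomass. Train on compounds that still disperse dark films.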